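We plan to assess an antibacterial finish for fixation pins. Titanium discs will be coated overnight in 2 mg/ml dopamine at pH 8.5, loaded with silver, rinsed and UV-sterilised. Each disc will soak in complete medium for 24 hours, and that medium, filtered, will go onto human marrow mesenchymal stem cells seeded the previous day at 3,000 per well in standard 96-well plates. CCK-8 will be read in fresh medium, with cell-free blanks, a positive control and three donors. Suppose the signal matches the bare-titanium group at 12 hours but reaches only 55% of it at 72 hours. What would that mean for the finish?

Our first question would be whether the dye is telling us about cells at all. Polydopamine sheds catechol-bearing fragments that can reduce tetrazolium, and silver particles absorb light. But the cells never touch the disc, the extract is replaced before reading, and we subtract cell-free blanks. Any reducing residue would also tend to raise the signal, so interference is a poor explanation for a deficit that appears only later.

Next we should consider what actually reaches the wells. Released silver will bind serum proteins and form chloride species, and some may settle or stay on the filter. Those losses would soften the exposure, so they cannot explain away the drop. The coating could also adsorb growth factors during the soak, but a small disc is unlikely to strip complete medium, whose abundant proteins quickly cover the surface. Something leaching out is more plausible, probably silver, although this comparison cannot exclude polydopamine products.

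Could the culture itself create the gap? At 3,000 cells per well we start near 9,000 per square centimetre, which leaves room to grow. If the titanium controls approach confluence by 72 hours, their plateau would narrow the difference. Matching signals at 12 hours also argue against unequal seeding or rapid killing.

That early match offers little reassurance, though, because these cells divide slowly and half a day is too short to reveal a growth defect. If the controls roughly double between readings, arrested cells would give about 55% without any dying. Gradual death or lower metabolism per cell could give the same figure, so we could not say that 45% were killed.

Provided the donors agree and the positive control works, we would be fairly confident that the finish releases something that suppresses marrow stem cell growth or viability, beyond the usual 30% allowance for extract tests. We would record it as failing this screen at its present loading, with impaired healing around a pin a risk still to be established.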